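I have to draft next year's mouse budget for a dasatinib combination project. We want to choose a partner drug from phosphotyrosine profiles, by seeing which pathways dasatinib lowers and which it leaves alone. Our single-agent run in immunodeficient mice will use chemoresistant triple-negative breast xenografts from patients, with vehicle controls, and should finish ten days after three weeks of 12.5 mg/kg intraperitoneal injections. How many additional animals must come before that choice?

I may need none. Going by half-life, I would write off the endpoint tumors, yet in these models Src family kinases, their substrates and other dasatinib targets remain underphosphorylated one to three weeks after this schedule. Ten days is within that span. Even tumors that grow back during treatment show it, so I cannot equate a lowered pathway with controlled growth when shortlisting partners. I will budget first for profiling the endpoint tumors against each model's vehicle group, and size any new cohort once those profiles are in.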